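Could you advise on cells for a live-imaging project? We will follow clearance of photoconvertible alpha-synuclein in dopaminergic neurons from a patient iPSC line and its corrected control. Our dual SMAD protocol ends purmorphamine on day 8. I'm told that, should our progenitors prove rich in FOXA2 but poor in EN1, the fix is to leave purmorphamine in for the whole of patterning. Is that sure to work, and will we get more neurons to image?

Yes, it raises the EN1-positive fraction in the human line where this is established. The increase is large, reaching about half the cells at day 13, and it occurs even though FOXA2, LMX1A and OTX2 are already high and go no higher. It has not been shown that extension alone does the same in other lines, or that it produces more mature neurons.

Check each of your lines separately, since a difference in regional identity could confound your clearance comparison. Stain the usual harvest for those four markers. Wherever EN1 is the sole deficit, give half of one differentiation 2 µM purmorphamine from day 1 until patterning finishes, and stop the other half on day 8. Hold the remaining factors constant. At day 16, score the proportion of all nuclei carrying both EN1 and LMX1A.

If the longer treatment is no better, stay with day 8, collect on day 16 and address persistently low EN1 through the late CHIR99021 boost. If it is better and FOXA2 and OTX2 hold, reproduce that in two more runs and adopt it for your imaging cultures.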